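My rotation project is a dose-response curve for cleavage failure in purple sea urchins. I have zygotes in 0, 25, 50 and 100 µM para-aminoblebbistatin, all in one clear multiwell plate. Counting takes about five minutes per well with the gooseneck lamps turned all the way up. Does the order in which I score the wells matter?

Yes, because your lamps also shine on the wells awaiting their turn. Intense fiber-optic light can undo even a 100 µM block within 5–7 minutes, despite the inhibitor's advertised photostability. Those embryos may then cleave without any washout, making the drug seem less potent.

Wrap the plate in foil and track development in a separate control dish. After the controls cleave, fix every dose at the same time under low light, then count at leisure. Light thresholds are uncertain, so test your lamps on spare treated embryos beside a covered, temperature-matched sample.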